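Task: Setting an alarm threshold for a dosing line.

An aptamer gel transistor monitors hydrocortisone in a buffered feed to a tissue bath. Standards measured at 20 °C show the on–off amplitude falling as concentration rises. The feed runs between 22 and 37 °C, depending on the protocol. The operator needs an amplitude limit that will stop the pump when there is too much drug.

Most operators would copy the limit from the existing curve, but that alarm might never trip. Warming can alter how the aptamer refolds, erasing or reversing the signal although the drug still binds.

Run standards on three gels, with nonspecific DNA controls, at controlled temperatures of 22, 25, 30, 35 and 37 °C. Subtract each temperature's stable blank, keeping the sign, and set both limit and direction for each temperature. Test more closely around any null, and thermostat the sensor away from it. Not every aptamer reverses, so check yours.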